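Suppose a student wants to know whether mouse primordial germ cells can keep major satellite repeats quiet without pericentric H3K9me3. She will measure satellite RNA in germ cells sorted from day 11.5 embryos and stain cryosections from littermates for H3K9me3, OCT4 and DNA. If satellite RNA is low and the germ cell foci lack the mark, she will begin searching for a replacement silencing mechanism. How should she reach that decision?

The usual approach is to stain routinely fixed sections and trust a blank germ cell whenever its somatic neighbours are bright. At this stage, that produces a false loss, and she could end up seeking a replacement for a mark that never left.

**Question 1. Why are bright neighbours not enough?**

Routine preparation shows somatic H3K9me3 normally but loses much or all of the pericentric signal in germ cells, where the mark is reduced yet present. The reason is unsettled. Small, faint DAPI foci do not establish loss either, because germ cell foci look that way even when marked.

**Question 2. How should she prepare the sections?**

She should fix the dissected tissue for three hours in ice-cold 4% paraformaldehyde, cut cryosections and remove the embedding medium. The crucial step is to post-fix on the slide for 30 minutes at 37 °C. A neighbouring section gets 10 minutes at room temperature. She then stains and images both identically. If pericentric signal in OCT4-positive cells emerges only with extended fixation, its absence was caused by preparation.

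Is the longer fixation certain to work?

It preserves H3K9me3 in these cells, but it does not work for every target. HP1α, for example, stays undetectable in some day 11.5 germ cells even though nuclear spreads reveal it. She should therefore check spreads before calling anything lost.

**Question 3. What evidence should decide the project?**

She should dissociate fresh tissue, dry the cells gradually on slides covered with fixative containing Triton X-100, and stain them as before. She then compares mean H3K9me3 intensity within DAPI-dense regions of germ and somatic nuclei, expecting a lower but real signal in germ cells. If both preparations were negative with good somatic staining, loss would be more likely, though unproven.

If either reveals the mark, she should report it as present. Low satellite RNA would then not demonstrate silencing without H3K9me3, and she should not launch the search on that basis.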